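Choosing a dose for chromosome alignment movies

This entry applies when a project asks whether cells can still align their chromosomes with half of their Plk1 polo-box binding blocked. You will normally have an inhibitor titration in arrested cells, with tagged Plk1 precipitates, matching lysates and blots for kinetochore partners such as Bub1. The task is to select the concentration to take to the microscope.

1. Calibrate on phosphorylated PBIP1/CENP-U, because Plk1 primes it. Cdk1-primed Bub1 and BubR1 can fall by roughly half without competition, probably through weakened Cdk1 activity, even in nocodazole and okadaic acid. Using them could make you underdose and wrongly conclude that alignment tolerates half blockade.
2. Resolve the slow PBIP1 band, since this is the form that binds. Subtract background, normalize to precipitated bait, and divide by the vehicle value to obtain the retained fraction, F.
3. Titrate against an inhibitor-resistant bait as well, after confirming its resistance and phosphopeptide binding in vitro. Losses from this bait reveal indirect or off-target effects.
4. Compare slow and fast PBIP1 in the lysates, because resistant bait can preserve priming that wild-type cells lose. If the slow form diminishes, treat more briefly or use less.
5. Film at the dose where wild-type F is about 0.5, resistant F is about 1, and priming is intact. Together these support a direct half block.
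6. Record Bub1 recovery on resistant bait for each new cell line. Evidence for the artifact is limited and varies among labs, so confirm it locally.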